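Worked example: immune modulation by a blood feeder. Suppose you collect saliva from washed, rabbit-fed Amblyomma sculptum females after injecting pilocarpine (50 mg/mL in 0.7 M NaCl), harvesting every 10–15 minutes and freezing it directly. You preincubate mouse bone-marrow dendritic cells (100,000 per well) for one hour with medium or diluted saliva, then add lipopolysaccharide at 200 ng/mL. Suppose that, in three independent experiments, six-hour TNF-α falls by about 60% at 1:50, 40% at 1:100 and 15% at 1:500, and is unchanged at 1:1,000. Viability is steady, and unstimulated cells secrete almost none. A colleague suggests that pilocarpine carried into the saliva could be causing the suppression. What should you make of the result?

Let's start with what pilocarpine collection assumes. In a mammal, a small dose disperses through a large body, so little reaches the saliva. A tick offers much less dilution. Our stock is about 200 mM, and a few microlitres in a fed female weighing several hundred milligrams gives roughly millimolar levels, with saliva possibly higher. Washing beforehand won't prevent that, so our colleague is right about carryover. If we allow roughly 1–10 mM in saliva, the cells see 20–200 µM at 1:50 and 10–100 µM at 1:100. The dilution series can't settle the matter, because a contaminant dilutes along with everything else.

Would that exposure remove 60% of the TNF-α? It could engage muscarinic receptors, but pilocarpine is a partial agonist, and the well-established cholinergic brake on TNF-α works mainly through nicotinic α7 receptors. Muscarinic stimulation isn't a dependable suppressor of dendritic cells given this much LPS. By comparison, hard-tick saliva commonly contains prostaglandin E2 and other immunomodulators. Prostaglandin E2 at an illustrative 100 ng/mL would give about 6 nM at 1:50 and 0.3 nM at 1:1,000, a range over which we would expect suppression to fade much as it does here.

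We can also size up the salt. Even if the collected fluid were pure injection solution, 1:50 would add only 14 mM NaCl, and the real increase will be much smaller. That is an implausible explanation, while steady viability argues against simple killing.

We should read this as dose-dependent suppression of LPS-induced TNF-α, most likely caused by the saliva's own constituents. Pilocarpine is probably present but is unlikely to explain the effect. To close the point, we can measure it in the saliva and test a matched concentration alone with LPS, expecting little suppression. These data don't yet identify the active molecule.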